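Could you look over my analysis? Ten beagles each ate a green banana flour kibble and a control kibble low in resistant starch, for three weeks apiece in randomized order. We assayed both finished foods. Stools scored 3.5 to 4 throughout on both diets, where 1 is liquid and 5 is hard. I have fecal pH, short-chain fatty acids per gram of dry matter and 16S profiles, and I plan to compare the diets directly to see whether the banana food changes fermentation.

Your control dogs passed normal stools, so the direct comparison is appropriate. Trouble arises when a control, such as one containing about 45% dextrose, causes diarrhea, which can raise pH, lower fatty acids and shift the microbiota enough to mimic a starch benefit. Labs differ on this, so each trial needs its own stool check, and yours passes.

Go ahead and fit diet and period as fixed effects, with dog as a random effect. Adjust the taxon tests for multiple comparisons, and report the diet differences with confidence intervals.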